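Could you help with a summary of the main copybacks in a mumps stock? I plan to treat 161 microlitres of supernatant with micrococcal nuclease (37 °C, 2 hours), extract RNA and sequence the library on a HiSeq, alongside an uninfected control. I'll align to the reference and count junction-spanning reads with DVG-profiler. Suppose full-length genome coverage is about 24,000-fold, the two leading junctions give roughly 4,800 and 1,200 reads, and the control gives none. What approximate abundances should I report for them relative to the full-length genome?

Report the leading copyback at about 20% of the full-length genome level and the second at about 5%, or roughly one copy per five genomes and one per twenty. Together they amount to about one copyback for every four full-length genomes.

Each copyback molecule contains its junction once, so the number of reads spanning that junction is effectively its sequencing depth at one position. Full-length genome coverage is the corresponding depth per position for the standard virus. You can therefore divide directly, without correcting for molecule length: 4,800/24,000 is 0.20, and 1,200/24,000 is 0.05.

A read needs enough sequence on both sides of a junction to be recognised, so junction counts tend to run somewhat low, and local coverage also varies. That is a reason to give rounded estimates, but it is unlikely to overturn a fourfold difference between the two species. With thousands of reads, counting error is only a few percent of each value.

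The nuclease removes exposed RNA, while both copybacks and full-length genomes are protected by nucleoprotein, so the comparison describes the encapsidated RNA in your stock. The empty uninfected control supports a viral origin for the junctions.

Your summary could read: "Two major copybacks were detected at approximately 20% and 5% of full-length genome abundance, estimated from junction-spanning reads relative to genome coverage. Neither was detected in the uninfected control."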